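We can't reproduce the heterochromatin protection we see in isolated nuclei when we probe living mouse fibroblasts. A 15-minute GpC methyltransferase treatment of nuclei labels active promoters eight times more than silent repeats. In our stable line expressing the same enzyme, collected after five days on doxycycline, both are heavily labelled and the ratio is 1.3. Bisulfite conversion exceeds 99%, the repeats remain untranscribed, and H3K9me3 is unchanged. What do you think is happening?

Most likely, five days of labelling has saturated both compartments. Heterochromatin slows access without blocking it, so the repeats catch up after promoters plateau, even while staying silent.

- Run a time course at 0, 2, 4, 8 and 24 hours of doxycycline and compare initial rates. Saturation predicts a high early ratio that decays. If labelling is too fast, lower the dose.
- If uninduced cells are already labelled, the enzyme is leaking. Use tetracycline-free serum or add a degron.
- If early ratios stay low, replication or mitosis may be exposing the repeats, so try contact-inhibited cells.

Exclude GCG sites, where endogenous CpG methylation inflates the repeat signal. If arrested cells also label both equally at low overall methylation, the chromatin may really be more accessible in vivo. Treating nuclei for longer will show whether their protection fades too.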